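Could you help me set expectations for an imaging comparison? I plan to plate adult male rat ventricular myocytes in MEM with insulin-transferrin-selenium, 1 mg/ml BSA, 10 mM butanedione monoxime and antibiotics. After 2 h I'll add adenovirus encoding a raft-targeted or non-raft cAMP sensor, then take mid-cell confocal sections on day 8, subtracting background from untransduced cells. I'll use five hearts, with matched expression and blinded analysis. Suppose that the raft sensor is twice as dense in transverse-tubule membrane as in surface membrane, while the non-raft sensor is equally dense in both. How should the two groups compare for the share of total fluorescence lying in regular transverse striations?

Your comparison depends on how much transverse-tubule membrane remains when you image. If tubules held a third of the labelled membrane in a section, twofold enrichment would put half the raft signal there, against a third of the non-raft signal. But adult rat ventricular myocytes lose and disorganize their tubules in culture, substantially within two to four days. By day 8, surviving cells are usually remodelled, with sparse, irregular remnants.

I wouldn't count on the medium to prevent this. Butanedione monoxime suppresses contraction and helps cells stay rod-shaped, but a rod with intact sarcomeres can still lack tubules. Insulin-transferrin-selenium, BSA and antibiotics support survival without maintaining that network. Albumin can exchange membrane lipids, but at 1 mg/ml it is unlikely to erase the enrichment you have assumed.

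Prolonged adenoviral expression may also leave sensor in internal membranes, which adds to total fluorescence and is not removed by subtracting untransduced background. That would dilute the striated share further, although tubule loss is the larger problem.

I would expect both groups to show little regular striation on day 8, with a small or undetectable difference and most signal at the surface or in irregular internal structures. Any surviving tubules could still favour the raft sensor, so similar scores would not argue against enrichment. Image as early as expression allows, around 24–48 h, and confirm the network with a spectrally separate membrane dye against freshly isolated cells. Then compare tubule-to-surface sensor intensity, normalized to that dye.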